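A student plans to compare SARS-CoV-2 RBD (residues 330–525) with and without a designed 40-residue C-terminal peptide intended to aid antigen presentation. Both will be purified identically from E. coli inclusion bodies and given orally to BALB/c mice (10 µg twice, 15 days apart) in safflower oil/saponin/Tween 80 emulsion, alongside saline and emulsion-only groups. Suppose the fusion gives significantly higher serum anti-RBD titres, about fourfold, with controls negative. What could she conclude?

She could conclude that adding the peptide makes this RBD preparation more immunogenic by the oral route, raising serum anti-RBD titres about fourfold in BALB/c mice with this emulsion and schedule.

The comparison supports that because the two proteins share their expression host, purification, dose, vehicle and timing, leaving the peptide as the designed difference. The negative saline and emulsion groups show that the response requires antigen. Saponin may well boost the response, but both antigen groups receive it, and identical purification should leave broadly similar bacterial impurities in each.

Equal masses do not give quite equal numbers of molecules. Adding 40 residues to 196 means that 10 µg of fusion contains roughly 17% less RBD. That difference is small and works against the fusion, so it cannot explain the higher titres.

The result is consistent with the intended improvement in antigen presentation, although titres alone do not identify a mechanism. The peptide could supply helper T-cell epitopes, improve uptake or help the protein survive in the gut, and any of these would be a real benefit of adding it. Likewise, the measurement is of binding antibody, so neutralisation and protection are separate questions.

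Her finding is that the peptide enhances the antibody response, which is a sound reason to take the fusion forward.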